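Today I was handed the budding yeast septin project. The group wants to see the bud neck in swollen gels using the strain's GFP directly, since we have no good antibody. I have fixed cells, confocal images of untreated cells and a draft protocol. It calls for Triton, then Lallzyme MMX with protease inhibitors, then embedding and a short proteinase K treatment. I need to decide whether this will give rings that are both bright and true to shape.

I should count everything that cuts protein as one budget. In fission yeast, Lallzyme's stray protease seems to make up part of that budget when proteinase K is only 3 U/ml. The inhibitors look protective, but they could leave me with necks that barely stretch. I will drop them.

How do I save the GFP, then? The early Triton goes too, because it costs signal itself and may let the enzyme reach the tag. I will also add fresh glutathione at 0.05% during gelation to mop up radicals. More would just soften the gel.

I cannot trust the proteinase K label, so I will assay tyrosine release from casein and divide my target dose by the active fraction. My starting point is 3 U/ml of real activity for half an hour at 37°C.

The mechanism is inferred, and my species has a different wall. I will therefore keep one inhibited aliquot as a control and titrate proteinase K afresh, looking for the least that enlarges both cells and nuclei about fivefold.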